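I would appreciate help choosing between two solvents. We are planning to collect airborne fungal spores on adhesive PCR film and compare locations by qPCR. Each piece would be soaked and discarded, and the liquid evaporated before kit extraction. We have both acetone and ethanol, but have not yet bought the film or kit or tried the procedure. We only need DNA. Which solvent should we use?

Your film goes in the bin before anything has been lysed. With either solvent, that procedure can lose the entire qPCR signal. Solvent and glue may interfere with purification, or spores may remain on the film or tube wall, but the cause is unknown. Putting the film straight into the bead tube avoids both possibilities and takes less work.

1. Buy Bio-Rad Microseal 'B' (MSB1001B) and PowerSoil Pro. Together they can give about film-free recovery of Aspergillus and Talaromyces spores dried on from liquid. As with the solvent loss, the evidence is limited.
2. Loosely fold a 3 × 1 cm piece in half, letting only the edges meet.
3. Place it in the bead tube with 800 µL of the kit's lysis solution.
4. Run two sets of three 45-second cycles at 4.5 m/s. Pause for 15 seconds between cycles and ice after each set.
5. Follow the remaining kit instructions and elute in 36 µL of C6.

Before collecting real samples, check the procedure in your own hands.

6. Dry about 10,000 spores onto each test piece. Extract these and equal film-free doses in triplicate, and include a blank film. If you still want to consider a solvent, give it three spiked pieces too.
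7. Add known DNA to an aliquot of each extract. Where it amplifies late, dilute or clean the extract and test again.
8. Accept recovery within about twofold of the film-free spores, and confirm it at your expected field load. If it stays low without inhibition, change the adhesive or lysis conditions.

Repeat this check for any other material, even one that looks unharmed by beating. Other PCR films can yield less in the field, and carbon tape can shed its glue and give nothing.

Outdoor deposits give sequenceable DNA, although the share recovered is not established. Do not count on detecting fewer than about 100 spores per piece, and collect replicates to cover occasional failures above that. Leave out both solvents, and start sampling once direct extraction passes the check.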